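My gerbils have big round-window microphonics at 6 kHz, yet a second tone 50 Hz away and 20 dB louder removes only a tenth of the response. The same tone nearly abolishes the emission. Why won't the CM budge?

Most likely your two measurements come from different places. A round-window electrode is dominated by nearby basal hair cells, which respond almost linearly to 6 kHz because it is far below their best frequency. Your suppressor mainly saturates cells near the 6 kHz place, where the emission arises. Those contribute little CM because their rapidly changing phases largely cancel and they are farther away, so removing only a tenth is unsurprising.

To confirm, I'd check in this order:

1. Exclude electrical pickup, which also resists suppression. Block the sound tube without changing the drive or wiring. Real CM should collapse. If it persists, shield and ground the speaker and separate its leads from the electrode.
2. Lower the probe to 30 to 40 dB SPL and step the suppressor from 50 to 80. The suppressible fraction should be larger with quieter probes, where cochlear amplification matters most.
3. Repeat with a probe around 20 to 30 kHz, if your speakers allow. Stronger suppression as the peak approaches the electrode supports basal dominance.

To assess the 6 kHz region, subtract the complex responses with and without the suppressor, interleaving the conditions. Amplitudes alone can hide a substantial component that mostly shifts phase. A suppressor about an octave above the probe should give a larger residual, because it acts where probe-driven currents add nearly in phase. That residual reflects the suppressor's place, so keep the suppressor at 6 kHz and lower the probe to about 2.9 kHz. The benefit in gerbils is uncertain, so try both spacings. Use the lowest suppressor level giving a clear residual, since louder tones recruit basal cells. If it remains too small, try an electrode over the second turn.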